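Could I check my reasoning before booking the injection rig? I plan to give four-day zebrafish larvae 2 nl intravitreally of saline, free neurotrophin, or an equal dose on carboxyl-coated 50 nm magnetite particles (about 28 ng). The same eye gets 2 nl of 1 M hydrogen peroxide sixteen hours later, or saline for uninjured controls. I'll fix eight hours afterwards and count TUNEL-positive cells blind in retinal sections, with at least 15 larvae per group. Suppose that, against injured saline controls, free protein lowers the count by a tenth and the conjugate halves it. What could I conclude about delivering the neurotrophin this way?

The conjugate differs from free protein in both presenting the neurotrophin on a particle and introducing iron oxide, so the question is whether magnetite alone could halve cell death. Each injured eye receives 2 nmol of peroxide, whereas 28 ng of magnetite contains about 0.12 nmol of ferrous iron, mostly buried inside the particles. Direct consumption could remove only a few percent of the dose.

Catalytic breakdown escapes that limit, but it must compete with diffusion and tissue catalase. Peroxide crosses an eye this small in seconds and should largely disperse within minutes. As a rough estimate, this much coated magnetite would need tens of minutes to hours to decompose a large share at neutral pH. Scavenging is therefore an unlikely explanation for a halving. Fenton chemistry is also inefficient at this pH, and any radicals would tend to add damage, making the benefit look smaller.

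The particles might instead induce protective stress responses during the sixteen hours before injury. However, slowly dissolving, coated magnetite would have to precondition much of the retina to produce so large an effect. That interval favours a simpler explanation, in which free protein is cleared or degraded while bound protein remains available.

Provided that peroxide clearly raises counts above the uninjured level, the result would show that the conjugate, given as a pretreatment, reduces early retinal cell death more effectively than the same dose of free neurotrophin. The likeliest reason is that the particles keep active protein in the eye longer, although retention has not been measured, and a particle-only group would be needed to assign the protection formally to the cargo. The one-tenth reduction may be indistinguishable from no effect. The comparison is worth booking, with the conclusion limited to cell death at eight hours rather than lasting survival or vision.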